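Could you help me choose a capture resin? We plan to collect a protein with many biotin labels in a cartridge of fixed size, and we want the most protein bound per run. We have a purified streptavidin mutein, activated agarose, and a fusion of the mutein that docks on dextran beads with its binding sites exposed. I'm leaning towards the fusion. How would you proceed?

People usually pick the oriented ligand, overlooking how little of it the beads may carry. With heavily biotinylated albumin, mutein M18 amine-coupled to Affi-Gel 15 binds about double what Sephadex G-100 saturated with its fusion does, because it supplies more ligand. Your system may differ, so rank candidates by ligand density × targets bound per ligand. Start with 1 mg of mutein per ml of activated gel. Overload a little of it beside a ligand-free blank, measure uptake and recovery, and load your cartridge below that capacity.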